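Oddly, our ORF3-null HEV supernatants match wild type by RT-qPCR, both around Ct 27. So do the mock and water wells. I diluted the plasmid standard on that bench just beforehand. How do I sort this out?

The likeliest cause is plasmid carried into your master mix, water or pipettes. Similar Cts everywhere point to a shared reagent, so this run can't tell you whether the mutant differs from wild type.

Discard the opened water, mix and working primers and probe. Treat the bench and racks with fresh 10% bleach for ten minutes, rinse, and decontaminate the pipettes. Then set up elsewhere with fresh reagents, clean pipettes and filter tips, running several water wells plus your mock and sample RNA, with and without reverse transcriptase.

A similar Ct without reverse transcriptase means DNA. If water is clean but the mock stays positive, re-extract from saved supernatant with fresh reagents and an extraction blank. If water still amplifies, replace the primer and probe stocks and consider amplicon carryover. With SYBR, check the melt curve too, as primer dimers usually melt below the standard's product.

If the virus came from transfection, residual template or input RNA can also make mutant and wild type look alike. Nuclease-treat supernatants before extraction, DNase-treat the RNA, and use a replication-defective control to measure what remains. A match that persists with clean controls may be real if you use PLC/PRF/5 cells, which can release near wild-type amounts of virus without ORF3, though this may vary by strain.

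From now on, dilute plasmid in a separate area with its own pipettes, freeze single-use standards, and add them last, after capping the other wells.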